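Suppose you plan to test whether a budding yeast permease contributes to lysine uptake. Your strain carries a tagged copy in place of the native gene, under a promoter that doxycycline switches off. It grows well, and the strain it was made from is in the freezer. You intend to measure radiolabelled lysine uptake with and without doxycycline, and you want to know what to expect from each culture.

Do not assume that the untreated culture will be normal. In Plasmodium falciparum, a line with a tagged, regulated channel protein can transport poorly even with expression switched on. In your yeast this is only a risk, and one worth checking.

1. Grow the unmodified parent beside both cultures. A defect that the two engineered cultures share is invisible when you compare them with each other, and good growth does not exclude it.
2. Treat a second parent culture with doxycycline. If uptake shifts, adjust the dose or correct for the shift.
3. Measure initial uptake per cell at the same growth phase in at least three independent trials. Keep absolute rates, because setting the untreated strain to 100% erases any deficit.
4. Compare each culture with the parent first. If the untreated strain matches within a margin that matters to you, use it as your reference.

If both engineered cultures are equally low, report an impaired strain with no detectable further effect of repression. Do not call the permease dispensable or blame it for the gap.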